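Does the part you keep speak for the part you leave?

Adrenal tumour cells grown in domes of gel migrate outward and form organoids on the surrounding plastic. Someone who harvests only the dome misses them, and may record a productive culture as a poor one.

Likewise, immune cells washed from mouse lungs are counted to rank inhaled fibres. Long mineral fibres can give modest counts despite severe damage, possibly because congested tissue releases few cells. Both methods can leave behind a distinctive part of what they measure.

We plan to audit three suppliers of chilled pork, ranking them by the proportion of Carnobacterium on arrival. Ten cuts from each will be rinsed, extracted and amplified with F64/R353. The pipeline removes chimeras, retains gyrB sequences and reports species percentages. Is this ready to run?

Not yet. Retaining only gyrB is like harvesting only the dome. These primers also amplify its paralogue parE, which provides 70–95% of Carnobacterium reads, whereas Proteobacteria yield none. Carnobacterium counts will fall about 3- to 20-fold, and rankings may shift with each supplier's other flora. Unlike cells trapped in lungs, the missing reads are already collected, so amend the analysis:

1. Build references for both genes from several genomes per species, trimmed to the amplicon.
2. Assign reads against both together.
3. Add each species' gyrB and parE reads, without halving.
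4. Divide by all gyrB and parE reads in the sample, and verify against a mock community.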